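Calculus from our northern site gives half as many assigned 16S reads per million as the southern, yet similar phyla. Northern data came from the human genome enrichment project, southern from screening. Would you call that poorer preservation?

No, not on that evidence. Site is confounded with library treatment, and whole-genome capture alone can roughly halve the share of 16S reads assigned to OTUs in calculus while leaving phyla similar, even when human content stays tiny. Why is uncertain, but it could explain your whole gap. Similar phyla are reassuring, but too coarse to measure preservation.

I'd check it in this order:

1. Reprocess both sets identically, and express counts per million unique, nonhuman reads. If the gap closes, it was host reads, duplicates or processing.
2. Separate the fraction of reads recognised as 16S from the fraction of those assigned a taxon, comparing within read length bins. A gap only at assignment fits capture, though fragment length, the identity cutoff or database coverage can also contribute.
3. Compare like with like. The enrichment project may already have pre-capture screening data. Otherwise, shotgun sequence leftover uncaptured northern libraries to about 5 million reads each, which is the decisive test.

Judge preservation on those uncaptured data, using the oral versus soil contribution from SourceTracker or cuperdec, plus fragment lengths and terminal damage in a few abundant oral species. Make sure extraction and UDG treatment match.

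If no uncaptured northern material survives, capturing a few southern libraries the same way would estimate the bias. Don't simply double the northern counts, since the loss may differ by protocol, especially with SNP or mitochondrial baits. Without paired data, report the difference as inseparable from method.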